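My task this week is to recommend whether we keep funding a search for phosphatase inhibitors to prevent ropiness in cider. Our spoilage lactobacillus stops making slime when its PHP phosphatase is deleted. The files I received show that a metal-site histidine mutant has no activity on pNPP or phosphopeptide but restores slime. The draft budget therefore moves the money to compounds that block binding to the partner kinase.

A histidine mutant can be blank on artificial substrates and still dephosphorylate its kinase, so this rescue cannot justify abandoning catalytic inhibitors. I'll request long incubations of phosphorylated kinase with this variant, wild type, and a catalytic arginine-to-alanine mutant. I need one whose phosphotyrosine-to-kinase ratio stays at the no-enzyme level while wild type lowers it. We'll complement with that mutant, checking folding and abundance. If slime stays absent, catalysis probably matters and I'll keep the search. If slime returns with the kinase hyperphosphorylated, I'll support redirecting the money.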